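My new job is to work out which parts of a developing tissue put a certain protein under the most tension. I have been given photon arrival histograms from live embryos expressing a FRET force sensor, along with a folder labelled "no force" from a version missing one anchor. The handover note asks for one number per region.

That folder's label is an assumption. Removing an anchor should unload the module, but might also change its shape or binding partners. I expect more FRET and a shorter lifetime, as is usual in embryos. Still, limited evidence from two mouse nuclear envelope sensors says the opposite can happen, and subtracting would then invent negative tension.

So what would earn my trust? I want the control in the same cellular location, flat across regions and lower in mean lifetime. Most of all, I want Rho-kinase inhibition to bring the intact sensor down towards it, even partway. I'll request that experiment, a stretch test for changes in mean or spread, and donor-only samples to locate zero FRET.

Meanwhile, I can deal with the histograms. Their fast component is probably tissue autofluorescence, so blending it in would mimic relaxation. I'll estimate its lifetime from each entire field, freeze it for the individual cells, and record just the slower lifetime.

If the sensor responds but its control reads longer, I can still rank regions using the sensor alone, embryo by embryo.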